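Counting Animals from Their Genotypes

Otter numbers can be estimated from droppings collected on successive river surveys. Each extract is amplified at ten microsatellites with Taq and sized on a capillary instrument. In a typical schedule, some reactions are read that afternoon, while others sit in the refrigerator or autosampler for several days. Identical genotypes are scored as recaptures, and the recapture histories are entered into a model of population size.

The estimate depends on one otter giving the same allele sizes every time, and waiting can change them. Taq does not necessarily finish when it has added the customary A. It may append another base, slowly at 4°C and sometimes to completion within a few days at room temperature. A known animal then looks new, recaptures are lost, and the population is overestimated. Screening for split peaks is inadequate, because a fully converted allele looks clean.

Handle the reactions in this order.

1. Size a portion on completion of PCR to establish the true positions.
2. At the same time, put the rest at −20°C. Anything that must wait unfrozen needs three volumes of formamide or EDTA at about 3 mM. This is the essential step, because formamide added days later reverses nothing.
3. Avoid surplus Taq and needlessly long final extensions, and reconsider adenylation tails on the unlabeled primers if alleles drift.
4. Reamplify stored samples whose genotypes differ only by single-base increases, and then compile the recapture histories.

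Experience with this effect is narrow, and it depends on the primers and master mix. Check a new panel by holding protected and unprotected portions for the longest expected delay and comparing both with the initial trace.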